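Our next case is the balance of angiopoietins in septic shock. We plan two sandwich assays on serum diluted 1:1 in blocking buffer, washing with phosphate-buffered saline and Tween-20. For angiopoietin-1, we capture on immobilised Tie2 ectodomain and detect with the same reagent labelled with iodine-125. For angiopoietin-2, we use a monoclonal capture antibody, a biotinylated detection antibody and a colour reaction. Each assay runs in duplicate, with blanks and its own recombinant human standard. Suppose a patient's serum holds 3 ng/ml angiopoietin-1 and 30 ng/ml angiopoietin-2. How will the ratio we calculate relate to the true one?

The true angiopoietin-2 to angiopoietin-1 ratio is 10, and recovering it requires each assay to ignore the other protein. The two are related, so the angiopoietin-2 antibodies might cross-react. However, both antibodies would have to bind, and even complete cross-reaction would only raise 30 ng/ml to 33. That hardly matters here.

The angiopoietin-1 assay is more vulnerable, because Tie2 is the natural receptor for both proteins and binds them with broadly similar affinity. Using it twice adds no independent recognition step. A sandwich does require a ligand with at least two receptor-binding sites, but angiopoietin-2 forms dimers and higher oligomers, so it can bridge immobilised and labelled Tie2. It is generally less highly multimerised than angiopoietin-1 and may give less signal per nanogram after washing. At a tenfold excess, though, just 10% relative response would double the apparent angiopoietin-1. Your blanks and separate standards would not reveal this.

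Could angiopoietin-2 instead lower the reading by occupying the capture sites? After dilution it is at 15 ng/ml, roughly 0.2 nM in subunits, which is below typical nanomolar Tie2 dissociation constants. With a normally coated surface, added signal is more likely than substantial competition.

Your calculated angiopoietin-2 to angiopoietin-1 ratio will therefore probably be well below 10, understating the imbalance. Angiopoietin-2 should read near 30 ng/ml, while angiopoietin-1 will read roughly 3 plus 30 times the relative response. A response of 10% gives 6 ng/ml and a ratio of 5, 30% gives 12 ng/ml and 2.5, and equal response gives 33 ng/ml and about 0.9. The exact bias needs measuring by running angiopoietin-2 alone, and mixed with angiopoietin-1, in the Tie2 assay. I would replace at least the detection reagent, and preferably both Tie2 reagents, with angiopoietin-1-specific antibodies, then verify recovery with a tenfold excess of angiopoietin-2.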